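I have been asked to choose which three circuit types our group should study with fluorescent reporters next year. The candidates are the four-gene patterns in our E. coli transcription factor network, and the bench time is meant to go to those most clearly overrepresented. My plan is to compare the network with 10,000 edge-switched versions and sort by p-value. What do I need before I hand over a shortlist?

I need a ranking that survives repetition. In this network, separate runs of 10,000 can give one subgraph p-values, extrapolated from z-scores, that lie many orders of magnitude apart. Sorting one output could therefore spend our year on a lucky seed. Testing concentration, the count divided by all connected four-node subgraphs, can also change the answer.

I'll run four seeds and list each candidate's p-value range, labeled separately for count and concentration. Since our question concerns how many copies exist, I'll shortlist from the patterns enriched by count in all four runs.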